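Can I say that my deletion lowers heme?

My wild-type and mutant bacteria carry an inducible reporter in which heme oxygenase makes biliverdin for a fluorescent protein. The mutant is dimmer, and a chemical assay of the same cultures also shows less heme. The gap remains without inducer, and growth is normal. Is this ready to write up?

First measure heme chemically in both strains without the reporter, grown alongside your current cultures. Normalize to biomass and divide mutant by wild type. Only this reporter-free ratio estimates what the deletion alone does.

Uninduced cells cannot substitute, because promoters leak and a little oxygenase may disturb heme differently in each genotype, even with normal growth. Your chemical assay sampled those same potentially altered cells. Without the reporter, the deficit could remain, vanish, or become an excess. Until you know, write only that the mutant has less heme in reporter-carrying cells.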